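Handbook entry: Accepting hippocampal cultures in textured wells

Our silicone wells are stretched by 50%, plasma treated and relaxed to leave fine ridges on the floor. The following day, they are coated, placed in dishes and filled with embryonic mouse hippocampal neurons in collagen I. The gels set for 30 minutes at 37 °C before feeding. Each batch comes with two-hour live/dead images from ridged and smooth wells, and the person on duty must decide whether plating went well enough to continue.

The silicone is relaxed a day before it meets any collagen. Delayed neuronal death is a concern when a stretched mould is released around a gel that has already set, because most cells can then die by day 3 despite staining well at two hours. These gels are never compressed, so the ordinary plating check applies.

1. Count live and dead cells at several depths in each gel, because cells can settle before the collagen sets.
2. Divide live cells by total cells for each gel. Treat the gel as the replicate, since its fields share one casting.
3. Compare ridged and smooth wells from the same dissection. Poor viability in both points towards the cell preparation or collagen mixture, while a loss confined to ridged wells points towards their surface preparation.
4. Continue if the batch meets the lab's usual acceptance level. Keep the 30-minute setting period, because the mould holds no stretch awaiting release.
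5. Inspect outgrowth at routine feeds, as with any primary culture, because a plating check describes only the starting condition.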